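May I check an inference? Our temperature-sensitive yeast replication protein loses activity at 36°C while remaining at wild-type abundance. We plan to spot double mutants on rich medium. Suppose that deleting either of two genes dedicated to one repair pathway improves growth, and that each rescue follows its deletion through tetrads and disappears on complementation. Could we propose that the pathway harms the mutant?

Unexpected health in a propagated mutant can mean that cells escaping the defect have taken over, as T cells with silent HIV reporters probably outgrow those expressing viral genes. With an unstable ligase, strains can regain the protein, probably through suppressors, and mimic a rescue.

That explanation needs a protein shortage to reverse, and your protein never becomes scarce. For such an allele the genetic tests decide, and an unrelated suppressor would neither track both deletions nor stop working when the genes return.

So yes, propose the pathway role. Present the two deletions, their segregation and the complemented strains beside the single mutant at 36°C.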